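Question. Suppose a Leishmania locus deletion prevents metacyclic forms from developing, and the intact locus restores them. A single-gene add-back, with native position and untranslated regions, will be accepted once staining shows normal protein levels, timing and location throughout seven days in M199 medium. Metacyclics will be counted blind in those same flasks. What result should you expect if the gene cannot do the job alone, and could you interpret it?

Model answer. An expression check is being used to interpret a rescue, and preliminary signs flatter whenever an unobserved later step fails. In fruit flies, the actin cones that separate sperm can travel normally without wrapping each sperm in membrane. Similarly, a Leishmania add-back can make protein in culture and transcript in sand flies, yet no detectable protein there, making failed rescue ambiguous.

That requires a gap between what was verified and what the test needs. Here the protein itself is verified in the flasks being scored. Expect counts below those of the whole-locus line, and near the deletion's if there is no partial rescue. Read that result in the ordinary way: the gene alone is insufficient in this background under these culture conditions.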